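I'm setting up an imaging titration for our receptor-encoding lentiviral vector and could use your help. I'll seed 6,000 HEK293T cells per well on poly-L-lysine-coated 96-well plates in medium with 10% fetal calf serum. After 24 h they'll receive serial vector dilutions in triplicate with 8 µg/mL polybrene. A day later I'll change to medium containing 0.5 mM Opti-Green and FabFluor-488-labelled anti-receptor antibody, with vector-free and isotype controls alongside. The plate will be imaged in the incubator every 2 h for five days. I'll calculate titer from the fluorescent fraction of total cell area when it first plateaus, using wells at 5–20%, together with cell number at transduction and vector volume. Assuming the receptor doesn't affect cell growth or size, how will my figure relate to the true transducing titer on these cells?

Your figure should be a reasonable estimate of the functional titer on these cells under these transduction conditions, probably erring somewhat low.

If the receptor changes neither growth nor size, positive and negative cells occupy about the same area each and expand at the same rate. Once expression has developed, the fluorescent share of cell area therefore approximates the share of cells transduced. Multiplying it by the cell number at transduction and dividing by the volume of undiluted vector in mL gives transducing units per mL.

Dead cells could in principle distort this, since they can take up antibody nonspecifically and you aren't excluding them. They would have to cover a substantial area to matter, though. HEK293T cells in 10% serum generally tolerate a day of that polybrene dose, the medium change removes floating cells, and wells at 5–20% have received little vector. You are also reading the first plateau, probably around two to three days after transduction, ahead of the worst overgrowth. A few percent of unstained dead area would change the titer by only a few percent of its value, while nonspecific staining would appear in your vector-free and isotype wells and be subtracted as background. You don't need a viability correction here.

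Your 5–20% window also keeps multiple hits small. By Poisson statistics, 5% positive corresponds to 0.051 transducing events per cell and 20% to 0.223, so the simple calculation runs about 3–10% low. Using −ln(1 − f) in place of the positive fraction f removes that bias.

Average the background-subtracted estimates from the qualifying dilutions, which should agree within ordinary well-to-well scatter, and report the result as HEK293T transducing units per mL.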